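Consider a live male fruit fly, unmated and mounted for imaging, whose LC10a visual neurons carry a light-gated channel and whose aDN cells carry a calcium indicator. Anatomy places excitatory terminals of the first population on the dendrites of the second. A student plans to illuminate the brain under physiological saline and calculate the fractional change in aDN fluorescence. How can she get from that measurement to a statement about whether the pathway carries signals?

Begin with the measurement, ΔF/F = (F − F₀)/F₀, where F₀ is fluorescence before the stimulus. As a rough model, write ΔF/F = g(E − I) + S. Here E is evoked excitation, I is inhibition, S is spontaneous activity, and g is undetectably small until net drive is large enough.

A flat trace therefore fits either an absent E or an E held down by I. Showing that the stimulus drives another target cannot separate these cases. For male LC10a and aDNs, the second applies: inhibition hides the response in saline. The procedure follows term by term.

First, supply E. Use CsChrimson in flies fed 1 mM all-trans-retinal, and record during four 5 s trains spaced 20 s apart, each made of 10 ms pulses of 630 nm light at 40 Hz.

Second, and most important, reduce I. Picrotoxin blocks GABA-A receptors and glutamate-gated chloride channels, while CGP54626 covers GABA-B receptors. Apply them at 150 µM and 50 µM respectively for 15 minutes, then record again in their presence. Test 300 µM picrotoxin in the mixture too, for a stronger signal.

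Third, measure where the response is clear. Follow the same dendrites at the contact throughout, and treat axons separately. Keep females out of the average, since they lack both the contact and the evoked response.

Fourth, exclude S, which picrotoxin can raise. Accept only rises timed to the light that are absent from vehicle controls and from drug-treated flies denied retinal. Continued silence at the higher dose is inconclusive and calls for checking stimulation in a known target.

The equation specifies neither the site and receptor of I nor the path of E. Excitation could cross the anatomical contact or pass through newly disinhibited neurons, with the contact the better candidate. She should record under blockade, report a pathway revealed by disinhibition, and test for a monosynaptic link separately.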